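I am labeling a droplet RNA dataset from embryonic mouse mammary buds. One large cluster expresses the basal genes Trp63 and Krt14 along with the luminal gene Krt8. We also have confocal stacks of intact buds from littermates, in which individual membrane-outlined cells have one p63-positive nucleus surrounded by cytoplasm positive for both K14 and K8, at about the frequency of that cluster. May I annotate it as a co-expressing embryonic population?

Yes, go ahead. Mixed markers are suspect when they could come from neighbors that stayed attached during digestion, because such pairs can far outnumber the doublets predicted from loading. Your stacks show both programs inside individual cells in tissue that was never dissociated, and at a matching frequency. Attachment cannot explain that, and real co-expression is expected in the embryo. Apply your normal quality filters, keep the cluster, and show the images beside its marker plot. Reserve claims about what these cells become for lineage tracing.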